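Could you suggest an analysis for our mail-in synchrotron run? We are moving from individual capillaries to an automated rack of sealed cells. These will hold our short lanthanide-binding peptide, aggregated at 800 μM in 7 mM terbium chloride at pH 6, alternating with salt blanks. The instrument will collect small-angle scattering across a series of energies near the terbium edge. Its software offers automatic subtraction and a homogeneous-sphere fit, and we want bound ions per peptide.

Export the curves and use a sphere model with three ingredients: peptide–terbium complex, terbium chloride without peptide, and water. Refine it against the nonresonant, cross and resonant terms at once. Free the complex's ions per peptide, the density and volume fraction of each solute phase, and the concentration and size distribution of the particles.

The built-in fit will overstate the count for these aggregates by around an order of magnitude, even with a blank beside every sample. Changing the holder does not alter the fact that resonant scattering sees concentrated terbium, bound or otherwise, while a homogeneous model awards all of it to the peptide.

You may wonder where such a large surplus comes from. Unbound salt probably collects in the aggregates, although the simple fit could instead misjudge peptide content through contrast or hydration errors that the added phase absorbs. You need not settle that to choose the analysis, because the advice holds under either explanation. Bypass the automatic fit and quote the complex's ratio alone as your model-based estimate.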